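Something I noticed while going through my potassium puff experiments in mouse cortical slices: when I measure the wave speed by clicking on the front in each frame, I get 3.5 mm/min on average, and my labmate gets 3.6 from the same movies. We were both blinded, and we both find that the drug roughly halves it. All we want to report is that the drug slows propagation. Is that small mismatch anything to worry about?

No, that is very good agreement. A difference of 0.1 mm/min is about 3%, which is what you'd expect when two people judge a slightly fuzzy front by eye. The drug effect is around 50%, and you both found it while blinded, so the mismatch has no bearing on your conclusion.

Average your two measurements for each movie and report the drug effect with its confidence interval, accounting for slices that came from the same animal. In the methods, say that two blinded observers measured speed independently and that their means differed by about 3%. You can go ahead and report that the drug slows propagation.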